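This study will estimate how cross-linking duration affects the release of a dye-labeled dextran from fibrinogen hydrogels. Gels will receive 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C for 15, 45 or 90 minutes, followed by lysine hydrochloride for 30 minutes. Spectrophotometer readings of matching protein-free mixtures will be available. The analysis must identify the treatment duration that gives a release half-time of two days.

**Quench dose.** The fitted duration depends on how cross-linking ends, so the dose will be fixed beforehand at 50 mM, from a pH 7.0 stock. A larger excess will not be treated as an instant stop. In protein-free solution under these conditions, the reagent's own salt slows color formation, which peaks in speed near 50 mM and is slower at 200 mM than at 20 mM.

**Quench progress.** We will divide the baseline-corrected 437 nm absorbance at 30 minutes by the common 24-hour absorbance of 100 and 200 mM reference mixtures, assumed to represent full conversion. We expect about three quarters, meaning a partial quench. Because this describes solution color and may not reflect aldehyde inside gels, it will be reported without being used to correct release data.

**Exposure and fitting.** Cross-linking time will include the quench, giving 45, 75 and 120 minutes. We will try a wash afterward, applied identically to every gel. Release half-time will be fitted against these totals, and the selected recipe will specify both the initial treatment and the 30 minutes in 50 mM lysine hydrochloride.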